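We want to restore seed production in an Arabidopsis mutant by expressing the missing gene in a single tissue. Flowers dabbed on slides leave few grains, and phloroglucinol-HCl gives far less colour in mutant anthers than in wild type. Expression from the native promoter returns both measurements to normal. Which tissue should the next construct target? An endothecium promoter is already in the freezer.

Work out the target from what generates each measurement. Roughly,

grains shed = intact grains at maturity × fraction released.

Abortion lowers the first factor and failed opening lowers the second. A dabbed slide shows only their product.

Similarly,

stain intensity ∝ lignin amount × reactive coniferaldehyde per unit of lignin.

Colour can therefore almost vanish from a wall that remains lignified and opens normally, so it cannot supply the fraction released. Nor can complementation, since one gene may affect wall chemistry and pollen survival independently. Even "probably an opening defect" does not follow.

Each factor needs its own observation, in at least three plants per genotype:

1. For intact grains, apply Alexander stain to whole anthers. Purple grains have cytoplasm, while green shells have aborted.
2. For release, examine toluidine blue sections across stages 11 to 13. Expect an open septum at 12 and an open stomium at 13.
3. For lignin, compare endothecium autofluorescence with wild type at matched settings.

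The endothecium promoter is a reasonable choice if pollen is trapped. Timely opening with collapsed grains directs the construct toward tissues involved in pollen development.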